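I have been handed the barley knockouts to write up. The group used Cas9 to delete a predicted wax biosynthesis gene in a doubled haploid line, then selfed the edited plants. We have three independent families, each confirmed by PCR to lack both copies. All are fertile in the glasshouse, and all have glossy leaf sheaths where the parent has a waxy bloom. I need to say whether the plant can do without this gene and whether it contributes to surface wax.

Could these families agree for the wrong reason? In a heterozygous parent, editing or selection can leave every null homozygous across a long chromosome stretch, which might explain both survival and appearance. That would require genome-wide comparison with the parent and control edits. But a doubled haploid is already homozygous throughout, so that cause is absent here.

I'll proceed normally, scoring wax against wild-type siblings and checking that glossiness segregates with the deletion, since unrelated mutations remain possible. If it does, I'll report a gene that contributes to wax and is dispensable under glasshouse conditions.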